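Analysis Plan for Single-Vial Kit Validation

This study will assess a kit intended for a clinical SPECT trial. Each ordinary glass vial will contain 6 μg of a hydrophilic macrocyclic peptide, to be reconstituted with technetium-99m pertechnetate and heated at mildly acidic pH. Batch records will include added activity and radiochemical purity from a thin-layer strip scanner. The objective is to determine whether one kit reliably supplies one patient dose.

The primary endpoint will be recovery, defined as decay-corrected withdrawn activity divided by added activity. Strip purity cannot establish the dose because it characterizes only the spotted liquid. Near this peptide mass, ordinary glass can retain more than 80% of the activity despite hydrophilicity and almost complete labeling.

Kits containing 6 and 18 μg will be prepared in ordinary and silanized glass, in duplicate, at the final volume and temperature. Both the withdrawn product and the spent vial will be assayed. Deliverable activity will equal added activity multiplied by recovery, purity and the decay factor at injection.

If the original kit recovers well, it will be retained. Otherwise, silanized glass with modestly increased peptide will be the first candidate, subject to the same assay.

Added carrier will not itself disqualify a formulation. In mice, a technetium PD-L1 macrocycle shows its greatest tumor uptake at intermediate molar activity. Biodistribution will define this product's range before human use.

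We will advance the lowest peptide mass that recovers well, falls within that range and delivers the prescribed dose.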